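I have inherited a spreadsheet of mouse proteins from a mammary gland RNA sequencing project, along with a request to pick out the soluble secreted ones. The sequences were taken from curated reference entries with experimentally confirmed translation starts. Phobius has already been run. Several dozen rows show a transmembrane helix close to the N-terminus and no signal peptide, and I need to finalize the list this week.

Would those early helices deserve another look? They would if TransDecoder had chosen the starts, because an upstream extension can make a signal peptide look like a membrane helix to Phobius. In that case I would cut back to the methionine just before the helix and predict again. But these proteins have confirmed starts, and cutting would delete real residues and might make true anchors look secreted. I will filter normally, retaining the rows with a signal peptide and no membrane helix and leaving those several dozen out.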